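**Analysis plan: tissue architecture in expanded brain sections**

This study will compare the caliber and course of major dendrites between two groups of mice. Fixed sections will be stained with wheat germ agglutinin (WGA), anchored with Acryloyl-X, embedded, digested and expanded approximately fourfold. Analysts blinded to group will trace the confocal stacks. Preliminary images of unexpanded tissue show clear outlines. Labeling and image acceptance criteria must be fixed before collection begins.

Acceptance criteria will be derived from expanded pilot gels. Neither preliminary brightness nor antibody retention will be used, because amine anchoring holds WGA poorly owing to its scarce lysines.

All study sections will receive biotinylated WGA and then, before embedding, acrylamide-modified streptavidin, whose copolymerization preserves the distribution despite lectin loss. A biotin-coupled fluorophore will be applied once digestion is finished and the protease is washed out.

Because findings are inconsistent among laboratories, the pilot will verify the advantage against directly conjugated WGA, with a WGA-free section defining background.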